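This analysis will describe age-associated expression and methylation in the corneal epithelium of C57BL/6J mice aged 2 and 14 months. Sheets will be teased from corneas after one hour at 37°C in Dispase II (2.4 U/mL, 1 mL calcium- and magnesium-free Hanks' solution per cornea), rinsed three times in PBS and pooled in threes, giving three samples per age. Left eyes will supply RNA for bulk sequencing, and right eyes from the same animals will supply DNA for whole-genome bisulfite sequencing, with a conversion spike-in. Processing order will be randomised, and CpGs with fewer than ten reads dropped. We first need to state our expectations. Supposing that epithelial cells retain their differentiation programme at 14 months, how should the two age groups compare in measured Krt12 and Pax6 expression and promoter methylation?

Let's start with what we actually measure. Sequencing reports each transcript's share of the RNA in the sheet, while bisulfite reads report the fraction of DNA copies protected from conversion at each CpG. Both average over whatever cells we collect.

Could stroma or endothelium come along? Dispase cleaves at the epithelial basement membrane, releasing a densely cellular sheet. Keratocytes stay embedded in collagen, and the endothelium lies on the far side of the cornea. Even if 5% of cells were contaminants at one age and none at the other, we would shift methylation by at most five percentage points and dilute epithelial transcripts by roughly 5%. A twofold change would need gross contamination at just one age, which is unlikely with peeled, rinsed sheets.

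What about the hour at 37°C? Living cells will induce stress genes such as Fos and Jun, and short-lived transcripts may drift. But Krt12 is an abundant structural transcript, Pax6 continues to be transcribed, and promoter methylation will hardly move in an hour. Both ages get the same treatment, so we have little reason to expect a false difference in these markers.

Now suppose the programme were lost. We would see Krt12 fall, probably with lower Pax6 and a rise in epidermal or conjunctival keratins, so the assay can tell the alternatives apart. The Krt12 promoter might gain methylation. The CpG-rich Pax6 promoters can remain unmethylated even when silent, making expression the more telling evidence there.

With differentiation retained, we should therefore expect very high Krt12 and robust Pax6 expression at both ages, with fold changes near one, and similarly low methylation at their active promoters among CpGs covered in both groups. Age-associated changes elsewhere in the genome would be entirely compatible with that result.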